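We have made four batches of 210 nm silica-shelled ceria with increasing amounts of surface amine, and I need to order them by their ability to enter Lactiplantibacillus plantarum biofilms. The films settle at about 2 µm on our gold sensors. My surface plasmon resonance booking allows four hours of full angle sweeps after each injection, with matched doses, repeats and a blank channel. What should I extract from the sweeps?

Extract the reflectivity at the resonance minimum with a local fit, preserving the original intensity scale. Scattering by particles near the sensor lifts this value early. Plot its change since injection, subtract the blank's change, and order batches by how quickly and strongly it stays elevated across repeats.

Your entire booking could pass with every angle falling, because films can loosen for roughly eight hours whether particles enter or not. Waveguide tracking is unreliable too, since that feature can disappear.

Validation remains sparse, so use confocal sections to distinguish penetration from restructuring.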